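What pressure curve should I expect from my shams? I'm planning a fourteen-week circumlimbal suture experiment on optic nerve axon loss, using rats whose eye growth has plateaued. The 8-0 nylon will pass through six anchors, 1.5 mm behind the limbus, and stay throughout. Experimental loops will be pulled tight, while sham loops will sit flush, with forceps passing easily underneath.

Best answer: Most people would worry about the eye growing into the loop, but your rats are past that stage. I'd think instead about how much is being done to the controls. A reference group that undergoes nearly the whole procedure can acquire the very condition under study, narrowing the contrast. In gene editing, control clones can emerge from selection with little of the target protein, which possibly hides the consequences of knocking it out.

Your flush loops can likewise produce the condition you're studying. Expect normal pressure at first, then a sustained climb to 20 mmHg or more by weeks three to five in perhaps half the eyes, though that fraction is rough. The loop appears to tighten even without growth, and nobody knows why. Axon loss measured against those eyes would probably come out too small.

For a better chance of a level curve, leave the shams so loose that you can see space under the exposed thread after the last throw. Forceps clearance isn't enough. Take awake pressures weekly at one time of day, and commit beforehand to a criterion such as at least 80% of readings under 20 mmHg. Include spare rats, since some loose shams may fail too.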